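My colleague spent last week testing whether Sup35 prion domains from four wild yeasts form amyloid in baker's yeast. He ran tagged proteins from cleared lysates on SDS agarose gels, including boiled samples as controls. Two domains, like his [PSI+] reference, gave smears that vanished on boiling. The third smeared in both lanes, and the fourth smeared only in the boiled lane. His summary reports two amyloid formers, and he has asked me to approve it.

The summary should report evidence of amyloid for all four. Read each unheated and boiled pair together, and accept a polymer smear in either lane. Collapse to monomer is typical of familiar prions, but requiring it excludes tougher amyloids. The third domain's polymers withstood boiling. The fourth's needed boiling to enter the gel, perhaps because they were initially too large. Since the reference collapsed, poor heating is not the explanation. He should mark those two as heat-resistant positives, then check cells for thioflavin T staining and hexanediol resistance before claiming amyloid structure.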